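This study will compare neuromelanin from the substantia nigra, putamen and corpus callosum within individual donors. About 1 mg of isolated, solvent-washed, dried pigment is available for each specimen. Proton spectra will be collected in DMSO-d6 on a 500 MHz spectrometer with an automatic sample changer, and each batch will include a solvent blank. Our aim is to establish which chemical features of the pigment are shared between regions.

No peak will be assigned from a first extract alone. With only around 5% of the pigment dissolving, loosely bound traces could masquerade as regional differences. Blanks cannot control for compounds carried in by the specimen.

1. Each specimen will be stirred very slowly for 48 hours in 0.7 mL of DMSO-d6. We will omit sonication, which is unnecessary and has untested effects.
2. After centrifugation, only clear supernatant will be transferred. Every pellet will be retained.
3. Spectra will use WATERGATE and 1.5 Hz line broadening. We will start from 8,000 scans, which suits 400 MHz, and adjust for signal-to-noise at 5.1 ppm.
4. As the decisive control, each pellet will undergo three further extractions in fresh solvent, recorded identically. Peaks that wash out will be excluded. We expect this at 7.2 ppm and for probable protein at 3.7, 4.6 and 5.5 ppm, while dolichol should persist at 1.6, 2.0 and 5.1 ppm.
5. Water-suppressed DOSY will begin with 32 gradient strengths, 2 ms gradients and a 200 ms diffusion time. Signals diffusing faster than that at 5.1 ppm will be flagged, with attention to possible contaminants at 6.5, 8.2 and 8.5 ppm.
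6. COSY and HSQC must link dolichol's 5.1 ppm proton to protons at 2.0 ppm and carbon near 125 ppm. Signals at 0.85 and 1.2 ppm without dolichol correlations will be classed as other saturated chains.
7. Each diffusion coefficient D will give a spherical radius r = kT/(6πηD) and molar mass M = (4/3)πr³ρN. Here k is Boltzmann's constant, T is absolute temperature, η is 2.2 mPa·s at 25 °C, ρ is taken as 1 g/cm³, and N is Avogadro's number. We anticipate roughly 1.4–52 kDa.

Conclusions will chiefly concern lipids, since these spectra cannot quantify melanin. Persistence will not be treated as proof of covalent bonding, and diffusion cannot distinguish free dolichol from the smallest components. The solubility estimate comes from one region, and dolichol may not dominate in the corpus callosum. Where material permits, we will check the residues by high-resolution magic-angle spinning NMR.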